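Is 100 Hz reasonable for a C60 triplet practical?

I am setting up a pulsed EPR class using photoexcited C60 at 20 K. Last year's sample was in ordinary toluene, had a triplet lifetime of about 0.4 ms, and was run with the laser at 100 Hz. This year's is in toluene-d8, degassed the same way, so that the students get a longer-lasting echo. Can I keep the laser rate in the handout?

Your 0.4 ms lifetime corresponds to a decay rate of 2,500 s⁻¹, which settles the question. Solvent deuteration can appreciably lengthen triplet lifetimes when total decay is only a few per second, because a matrix contribution of around 1 s⁻¹ then counts. Here, removing that much would change the lifetime by less than 0.1%. Use the existing value as usual. At 100 Hz, flashes are 10 ms apart, or 25 lifetimes, so essentially no triplets survive between them. Keep the rate in the handout.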